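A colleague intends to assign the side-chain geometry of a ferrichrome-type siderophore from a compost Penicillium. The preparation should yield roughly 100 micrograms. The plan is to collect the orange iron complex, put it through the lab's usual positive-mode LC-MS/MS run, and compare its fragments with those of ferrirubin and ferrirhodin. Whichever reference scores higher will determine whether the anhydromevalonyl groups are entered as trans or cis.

The plan needs one major change: all three compounds should be fragmented without their iron. The complexes do not seem to show the diagnostic difference, so the higher score could be meaningless. Among the free ligands, trans desferrirubin expels an internal hydroxyornithine with its three acyl groups still attached, whereas cis desferrirhodin chiefly drops one to three acyl groups.

The revised preparation is to warm an aqueous aliquot with 8-hydroxyquinoline at 60 °C for 30 minutes, wash it five times with chloroform, and clean up the aqueous phase by C18 HPLC. Should the ferrichrome classification be in question, another aliquot should spend one hour at pH 12 at room temperature, followed by a night at 4 °C. Ester-linked siderophores might give the same residue loss, and surviving the base counts against them.

For the unknown and both references, select [M+H]⁺ with a 1.5 m/z window and acquire at 100,000 resolving power. Average the ion-trap CID scans at 35% relative energy with HCD scans spanning 5–75%. An intense fragment 130.074 Da below the precursor indicates trans, while one 130.063 Da below reflects only acyl and water loss. Cis is suggested by a sparse spectrum of successive 112.052 Da losses, provided hydroxyornithine loss is slight, since trans compounds shed acyl groups too.

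Is this certain to work? No. Recovery from iron removal is not established, which is the reason for starting with an aliquot. The distinction rests on one instrument, this isomer pair and the trans compound epichloënin A, and it may not carry over to other cis compounds or mixtures. The references will show whether our instrument distinguishes the pair, though a match cannot prove all three chains alike.

Proceed on these terms: enter a provisional geometry if the references are plainly different and the sample follows one. Failing that, leave the entry blank and purify about a milligram for NMR.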